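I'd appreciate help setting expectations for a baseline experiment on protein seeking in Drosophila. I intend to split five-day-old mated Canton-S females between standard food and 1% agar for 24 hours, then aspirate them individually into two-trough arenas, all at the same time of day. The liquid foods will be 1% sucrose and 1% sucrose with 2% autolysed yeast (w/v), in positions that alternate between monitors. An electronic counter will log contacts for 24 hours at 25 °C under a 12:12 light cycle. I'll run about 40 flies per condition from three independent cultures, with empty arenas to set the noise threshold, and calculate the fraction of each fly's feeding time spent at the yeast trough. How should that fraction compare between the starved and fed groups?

Let's start with what each fly is short of. A mated female is putting protein into eggs, and a day on agar leaves her with water but no amino acids or energy. Her fed counterpart has the same reproductive demand but has been able to meet it. Both troughs offer equal sucrose, so we are asking how much deprivation raises the value of the added yeast.

We might worry that yeast also adds calories. At 2%, it raises the energy content roughly two- to threefold, which is a real difference. But for calories to explain the whole shift, these females would need to have gained little appetite for protein after a day without it. That is unlikely, since mating and amino acid deprivation are both strong drivers of yeast appetite. Any attraction to calories also pushes in the same direction, so our prediction holds. If we later want to say how much of the shift is specific to protein, we can offer the yeast mixture against calorie-matched sucrose.

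Then we should consider the length of the recording. Starved flies begin recovering as soon as they eat, so the groups may converge over 24 hours. To erase the difference, later feeding would have to swamp the early compensatory meals. On food this dilute, recovery should take many meals, and those contribute heavily to total feeding time. We would expect some dilution of the effect, which we can see by plotting the first few hours alongside the full day.

So we should expect the starved females to spend a larger fraction of their feeding time at the yeast trough than the fed females, probably well above half, with the clearest separation early on. The fed group needn't sit at one half, because mated females can like yeast even when well fed.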